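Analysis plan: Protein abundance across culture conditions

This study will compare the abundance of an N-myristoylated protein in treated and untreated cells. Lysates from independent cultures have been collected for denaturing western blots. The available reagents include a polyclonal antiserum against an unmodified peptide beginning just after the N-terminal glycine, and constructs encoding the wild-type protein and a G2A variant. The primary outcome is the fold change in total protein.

Total abundance will be measured with a reference antibody against a distant epitope. The peptide serum may detect little or none of the myristoylated form, regardless of denaturation or the glycine's absence from the immunogen. Used alone, it could make a change in modification look like a change in expression. Because the supporting evidence covers only one antiserum, we will characterize ours.

Wild-type and G2A standards will be serially diluted and probed with both antibodies. Intact mass will establish modification through the 210 Da shift. Any nearby palmitoylation sites will be mutated in both backgrounds.

Serum-to-reference ratios from the linear range will be normalized to G2A, giving r for fully myristoylated standard and R for each lysate. The serum will be accepted as a measure of total protein only if r is close to one. If r is close to zero, we will report the unmodified fraction, (R − r)/(1 − r), after validation with defined mixtures. Lanes lacking reference signal will support no conclusion about myristoylation.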